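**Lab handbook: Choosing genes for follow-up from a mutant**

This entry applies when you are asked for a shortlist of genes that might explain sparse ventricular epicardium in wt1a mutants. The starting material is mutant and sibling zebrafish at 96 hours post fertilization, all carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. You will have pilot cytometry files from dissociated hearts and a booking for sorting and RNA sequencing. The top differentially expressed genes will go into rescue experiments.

Each library averages ventricular and outflow tract epicardium in whatever proportions the sorter delivers. Some ventricular cells are weakly mCherry-positive, so a green-only gate depletes the very population you need. Losing wt1a also reduces ventricular coverage, and either shift can distort the shortlist.

1. Set gates with nonfluorescent and single-color hearts, so that dim mCherry can be distinguished from spillover.
2. Count double-positive cells by region in single confocal sections of both genotypes, because the evidence is narrow and the bias has no established size.
3. Include double-positive singlets if imaging shows they are epicardial. This matters most, because otherwise you probably overweight the outflow tract, which the mutation appears to spare.
4. Match ventricular coverage where possible, and log each sample's double-positive fraction, since regional shifts can mimic regulation. Confirm that the chosen mutants retain the phenotype, as matching favors mild ones.
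5. Verify postnb, wt1a and aldh1a2 enrichment and low sarcomeric transcripts against red-only cardiomyocytes, because doublets can slip through.
6. Rank genes only then, treating any that track the double-positive fraction cautiously, since they may reflect anatomy.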